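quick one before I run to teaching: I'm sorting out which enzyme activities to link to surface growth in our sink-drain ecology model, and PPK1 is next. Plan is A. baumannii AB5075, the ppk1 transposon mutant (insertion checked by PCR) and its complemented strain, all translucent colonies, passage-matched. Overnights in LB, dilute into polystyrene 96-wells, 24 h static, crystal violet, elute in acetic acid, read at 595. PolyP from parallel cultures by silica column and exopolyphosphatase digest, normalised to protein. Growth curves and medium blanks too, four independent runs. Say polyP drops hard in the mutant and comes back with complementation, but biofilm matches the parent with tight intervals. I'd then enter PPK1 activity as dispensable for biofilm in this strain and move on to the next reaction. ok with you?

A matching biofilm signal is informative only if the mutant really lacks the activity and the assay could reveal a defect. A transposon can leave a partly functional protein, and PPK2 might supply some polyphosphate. A steep fall restored by complementation answers both doubts as far as the bulk pool goes. Yet the entry concerns an activity, and the experiment removes one gene. Could another PPK1 remain? Reasoning only raises that possibility. Experiments in A. baumannii, though few so far, indicate that there are two copies, and that the one contributing little polyphosphate, PPK1A, can be the one biofilm depends on. Disrupting PPK1B can give exactly the result you describe, so you risk deleting a real link from the model. Results are mixed across labs, which makes a check in your own stock necessary.

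Leave the entry open. Search the AB5075 genome with the PPK1 protein sequence to identify both copies, then run a translucent, passage-matched mutant of the other one beside the parent in your four runs, even if its polyphosphate is normal. Reduced biofilm that returns with complementation means PPK1 belongs in the model through that copy. Normal biofilm means only that neither copy is needed alone, and the activity stays unresolved until a double mutant is tested.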